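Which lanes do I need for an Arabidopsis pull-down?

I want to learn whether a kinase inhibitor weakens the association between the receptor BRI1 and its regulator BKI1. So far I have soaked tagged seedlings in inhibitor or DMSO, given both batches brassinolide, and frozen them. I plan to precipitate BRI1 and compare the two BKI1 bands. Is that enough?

You also need hormone-free seedlings, because brassinolide itself drives BKI1 off BRI1. An inhibitor that stops this could give the stronger band without tightening binding, and the difference may survive extraction.

First find when release is complete using hormone alone. At that time, compare DMSO and inhibitor, each with and without hormone, in three independent batches. Express BKI1 per precipitated BRI1 relative to hormone-free DMSO. Matching baselines with a smaller hormone-induced drop indicate blocked release. Check BRI1 phosphorylation too, since preventing receptor activation could explain it.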